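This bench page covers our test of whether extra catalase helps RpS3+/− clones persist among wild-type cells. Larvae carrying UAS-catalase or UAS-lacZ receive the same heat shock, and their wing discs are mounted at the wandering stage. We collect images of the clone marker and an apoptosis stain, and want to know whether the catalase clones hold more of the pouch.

1. Separate males from females before dissection. Minute coverage is substantially lower in males, so a female-rich catalase sample could falsely suggest protection.
2. Compare loser area divided by pouch area with lacZ controls of the same sex and heat shock. Switching to autosomal FLP will not remove the sex gap, although neutral clones lack it.
3. Separately count the apoptotic fraction of losers within about 8 µm of winners, through the whole depth. This border death shows no detectable sex difference, and area alone cannot distinguish killing from slow growth.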